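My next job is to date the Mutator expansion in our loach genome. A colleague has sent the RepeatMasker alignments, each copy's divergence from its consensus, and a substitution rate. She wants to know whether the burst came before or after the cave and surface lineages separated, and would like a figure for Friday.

I could convert divergences to ages immediately, but a misclassified family would give an equally convincing peak. "Mutator" here is only the library's word, and fish entries bearing it have lacked transposase support. So I'll start by aligning six-frame translations of those consensuses against trusted Mutator catalytic domains, checking the DDE triad and its conserved surroundings. I'll date as Mutator only the supported families and those tied to them by termini and target site duplications. Should all fail, my answer is "none confirmed", and any peak belongs to repeats of unconfirmed identity.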